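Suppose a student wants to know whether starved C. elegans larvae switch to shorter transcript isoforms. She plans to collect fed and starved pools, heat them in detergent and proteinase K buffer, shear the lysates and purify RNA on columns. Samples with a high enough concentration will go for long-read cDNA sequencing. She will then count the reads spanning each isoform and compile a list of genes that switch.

**What would her extraction do to the list?**

It would make the list unreliable. Heated digestion before shearing gives degraded worm RNA, with an RNA Quality Number (RQN) near 5 out of 10. Broken transcripts give partial reads, which can pass for short isoforms and leave long ones undercounted.

**Would her concentration cutoff exclude the damaged samples?**

No. Digested worms yield about as much RNA as worms extracted intact, and fragments still count toward concentration. She needs an integrity measurement.

**How should she prepare the pools?**

She should omit the digestion and put each pool, in 30 µL of RNAlater, into a dry-ice-cold 2 mL tube with a 5 mm steel bead. After 15 minutes on dry ice and 2 at room temperature, she adds 600 µL of RLT and mills for 4 minutes at 50 Hz. She spins for 3 minutes at 16,873 × g, mixes the supernatant with one volume of 70% ethanol, and purifies it on an RNeasy Mini column, eluting in 30 µL of water. She should count isoforms from pools with an RQN of at least 8.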